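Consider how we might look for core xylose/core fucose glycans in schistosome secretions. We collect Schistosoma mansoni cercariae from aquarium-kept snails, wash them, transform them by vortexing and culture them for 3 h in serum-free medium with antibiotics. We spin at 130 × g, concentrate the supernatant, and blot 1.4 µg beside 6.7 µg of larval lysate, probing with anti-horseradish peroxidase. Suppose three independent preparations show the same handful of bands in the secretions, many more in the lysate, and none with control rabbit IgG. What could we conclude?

Anti-horseradish peroxidase recognises core β1,2-xylose and core α1,3-fucose on N-glycans, whatever protein carries them. Snails and their plant food also make such glycans, so we might wonder whether we have concentrated something from the aquarium. To give distinct bands, however, that material would have to survive washing and make up an appreciable share of the protein loaded. Washing and transfer to fresh medium dilute dissolved carry-over enormously, whereas the transforming larvae empty their protein-rich glands directly into the medium we collect. With the same bands in three independent preparations, aquarium material is an unlikely source.

The blank control IgG blot argues against nonspecific sticking of rabbit antibody, and we can conclude that the larvae release a handful of glycoprotein species bearing core xylose, core fucose or both during their first three hours. The antibody does not distinguish the two modifications. The lysate shows more reactive species, although we loaded nearly five times as much of it, so band counts do not measure how selective secretion is.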